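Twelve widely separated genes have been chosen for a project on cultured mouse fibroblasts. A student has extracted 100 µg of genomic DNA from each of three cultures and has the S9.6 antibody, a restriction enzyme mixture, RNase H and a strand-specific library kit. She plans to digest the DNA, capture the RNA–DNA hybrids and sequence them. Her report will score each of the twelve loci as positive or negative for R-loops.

**Question 1. When does restriction digestion give a misleading picture of an R-loop, and does that apply here?**

It misleads when the edges of a peak are read as the edges of the hybrid. Restriction enzymes cut at their recognition sequences, so each hybrid carries flanking duplex with it and the peak is too wide. Locating the junctions calls for mung bean nuclease, at 5 U in 100 µl overnight at 37 °C. S1 would be a poor replacement because it can shift the apparent boundaries. This student, however, is recording only presence or absence at well-separated loci, and her DNA is abundant. No score depends on an edge, so her plan is sound.

**Question 2. How should she carry out the experiment?**

She should digest each preparation with the restriction mixture under the supplier's conditions and run a little on a gel to see that cutting is complete. After phenol-chloroform extraction, she saves an input aliquot and divides the remainder in two. One half receives RNase H, and the other receives buffer alone. She sonicates the samples to roughly 250 bp, immunoprecipitates both halves with S9.6, and washes and elutes the captured material. She then builds single-stranded DNA libraries, sequences them alongside the input, aligns the reads and calls enrichment separately for the two strands.

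**Question 3. What justifies a positive score?**

A locus is positive if it is enriched over input on the same strand in the replicate cultures and loses that enrichment with RNase H. The last condition matters because it shows that recovery depended on an RNA–DNA hybrid. A locus with adequate input coverage but no enrichment is negative at the sensitivity of the assay. A peak that stops at a restriction site is expected with this preparation and still counts as positive.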